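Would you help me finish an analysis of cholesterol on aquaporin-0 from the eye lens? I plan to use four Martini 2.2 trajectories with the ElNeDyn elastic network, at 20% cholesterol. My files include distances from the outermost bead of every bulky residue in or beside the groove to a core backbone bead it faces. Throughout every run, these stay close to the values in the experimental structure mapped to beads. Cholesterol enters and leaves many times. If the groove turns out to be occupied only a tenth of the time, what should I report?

Report the occupancy you calculate, even if it is that low.

An elastic-network run needs more attention when a side chain at the binding site leaves its atomistic orientation. That happens in Martini 2.2 simulations of monoamine transporters with ElNeDyn, where a core-facing tyrosine swings into the membrane and cholesterol binding changes considerably. Your distance records show that the bulky residues around your groove keep their experimental orientations throughout. Whatever drives the movement in the transporters, your frames contain no such movement, so the ordinary analysis applies.

1. Make the protein whole across the periodic boundaries, and discard the equilibration period from each trajectory.

2. Define the groove by its lining residues. Fix a contact rule before looking at the answer, for example a cholesterol molecule lying within 0.6 nm of at least three of those residues.

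3. Score each frame as occupied if at least one cholesterol meets that rule. Count the frame once even if two molecules qualify, and allow different molecules to take turns in the site.

4. Divide the occupied frames by all analyzed frames. Aquaporin-0 is a tetramer, so do this for each of the four equivalent grooves and average them within each run.

5. Average the four run values. Calculate the standard error as their standard deviation divided by the square root of four. Use runs as the independent units, because neighboring frames are correlated and the subunits share a membrane.

6. State the force field, network settings, membrane composition, temperature and contact rule. Mention that the groove residues retained their orientations, and include your existing distance records as support.

A low value gives you no reason to alter the protein model. Adding side-chain restraints to raise it would amount to choosing the answer. Keep the four trajectories as they are, and report their mean occupancy with its standard error.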